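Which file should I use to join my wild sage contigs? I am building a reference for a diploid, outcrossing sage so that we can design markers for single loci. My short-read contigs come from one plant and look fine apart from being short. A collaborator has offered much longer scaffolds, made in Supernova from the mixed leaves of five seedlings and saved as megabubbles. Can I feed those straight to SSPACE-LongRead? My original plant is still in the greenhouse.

The word "megabubbles" stands out, especially alongside five seedlings. That format keeps both versions of phased regions, and scaffolding can transfer them into your tidy assembly until much or most of its complete BUSCO set is spuriously duplicated.

Make the guide from your greenhouse plant alone, using only one pseudohap2 output. Merely re-exporting the mixture is an untested fix. Even one pseudo-haplotype may hide spare alleles, whose signs are duplicated BUSCOs, coverage at half the normal level, and an assembly longer than the plant's k-mer estimate. If you find them, use Purge Haplotigs, confirm the improvement, and then scaffold.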